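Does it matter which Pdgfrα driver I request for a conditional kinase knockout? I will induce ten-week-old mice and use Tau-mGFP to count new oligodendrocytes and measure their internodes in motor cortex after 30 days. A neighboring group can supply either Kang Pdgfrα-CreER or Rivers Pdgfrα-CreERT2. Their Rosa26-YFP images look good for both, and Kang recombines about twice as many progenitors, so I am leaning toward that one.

Ask for both, and put Tau-mGFP only on Rivers. Those YFP images cannot validate a different reporter. Kang combined with Tau-mGFP is liable to produce widespread, apparently nonspecific fluorescence in which you cannot identify single cells, let alone assign internodes. Neither harvesting at day 7 instead of day 30 nor giving just one tamoxifen dose is likely to rescue it.

This has not been widely replicated, so inspect your own cross before committing. Stain for GFP and PDGFRα at both times, include vehicle and Cre-negative controls, and look for clearly separated lineage cells.

Rivers will label a portion of the progenitors as well as their offspring. Use PDGFRα to distinguish them, and establish that progenitor labeling is comparable across genotypes. Test kinase deletion separately, since green cells may retain the gene.

Kang provides your confirmation, because deleting in only about half the population can produce a false negative. Leave out Tau-mGFP, start EdU water (0.2 mg/mL) on day 7, and continue for roughly 24 days. Check for nearly complete progenitor labeling, then compare the density of CC1-positive cells containing EdU.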